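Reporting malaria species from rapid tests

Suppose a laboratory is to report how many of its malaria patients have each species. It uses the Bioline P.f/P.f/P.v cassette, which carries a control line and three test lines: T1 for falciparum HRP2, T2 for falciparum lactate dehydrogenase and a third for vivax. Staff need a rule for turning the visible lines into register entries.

The printed labels are an incomplete guide. Falciparum usually produces T1 and sometimes T2 alone, but some malariae and ovale infections also produce T2 alone. Taking the label literally can overstate falciparum, suggest hrp2/3 deletions that do not exist and leave ovale patients without relapse prevention.

When T2 is the only test line, give treatment effective against falciparum without delay. Establish the species by expert microscopy or four-species PCR, and only then consider deletion testing or anti-relapse drugs. A reasonable interim entry, though its benefit has not been demonstrated, is "malaria positive, species unresolved".

Because findings vary between laboratories, assess the lots in use. Tabulate the lines from about ten PCR-confirmed, single-species malariae or ovale infections, selected irrespective of cassette result. Falciparum and uninfected controls must read correctly. One lone T2 in the panel shows that the problem is present, whereas none still allows a rate of up to roughly 30%.

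Keep the unresolved category unless the panel is clear and PCR has also found falciparum throughout a series of local T2-only patients.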